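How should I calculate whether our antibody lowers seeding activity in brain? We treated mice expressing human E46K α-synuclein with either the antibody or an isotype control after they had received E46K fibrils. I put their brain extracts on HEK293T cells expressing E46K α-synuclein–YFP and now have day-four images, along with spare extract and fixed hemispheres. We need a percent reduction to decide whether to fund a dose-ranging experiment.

Before calculating anything, check that the isotype group scores above brains that never received fibrils. The E46K reporter can stay at background with these extracts even when the tissue is full of inclusions. An effective antibody would then look just like a useless one.

Rerun the spare extract on cells expressing full-length E46K,A53T α-synuclein–YFP. The idea is that E46K accepts the seed's fold, while A53T makes aggregates grow fast enough to survive daily cell division. That explanation is untested and the evidence is limited, so first confirm a response to isotype brains whose fixed halves stain for phosphorylated α-synuclein.

After four days, divide total aggregate fluorescence by cell count and average the wells for each mouse. Then calculate percent reduction as 100 × (I − T)/(I − B), where I, T and B are the means for isotype, treated and control-inoculated mice, all on the double mutant. Report a confidence interval, since animals can vary widely, and check the result against blots for insoluble total α-synuclein before committing the money.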